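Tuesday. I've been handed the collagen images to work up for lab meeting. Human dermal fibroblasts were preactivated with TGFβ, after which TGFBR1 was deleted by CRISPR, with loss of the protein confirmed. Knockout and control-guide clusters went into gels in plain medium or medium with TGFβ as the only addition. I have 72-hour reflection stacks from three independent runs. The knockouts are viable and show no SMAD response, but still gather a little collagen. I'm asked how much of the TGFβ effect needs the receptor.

Leftover remodeling in living cells with silent SMAD makes me check how the receptor was blocked. With a kinase inhibitor such as LY2109761 at around 20 µM, the compound itself can drive remodeling through MEK–ERK, and I would need lower doses and drug-only gels to interpret it. Here the receptor was deleted, and nothing but TGFβ was added. There is no inhibitor to stimulate the cells, so the ordinary comparison applies.

I'll average reflection through each stack in the same cell-free region between clusters. For each run, I'll subtract the plain-medium value from the TGFβ value, separately for knockouts and controls. After confirming that the controls respond clearly, I'll calculate the receptor-dependent fraction as 1 − (knockout increase)/(control increase).

The slide will show all three runs and their mean, treating the run as the replicate. If the knockouts gather the same small amount with and without TGFβ, I'll describe that as baseline remodeling that continues without TGFBR1. The existing images are enough, and I can start on them this afternoon.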